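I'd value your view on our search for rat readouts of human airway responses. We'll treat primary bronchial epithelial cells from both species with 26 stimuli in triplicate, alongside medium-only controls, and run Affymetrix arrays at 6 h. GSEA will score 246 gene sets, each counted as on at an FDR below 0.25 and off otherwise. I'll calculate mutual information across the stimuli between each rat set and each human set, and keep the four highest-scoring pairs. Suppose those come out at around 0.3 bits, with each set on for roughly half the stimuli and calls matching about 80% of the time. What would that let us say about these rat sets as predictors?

Let's start with what mutual information needs: enough observations to estimate the joint frequencies well. We have 26 stimuli spread over four cells of a table, and the triplicates improve each call without adding observations. For a single pair chosen beforehand, 0.3 bits would be respectable. It corresponds to about 21 matches out of 26, with a chance probability of roughly one to a few in a thousand.

But we are searching 246 by 246, or about 60,500 pairs. If the sets were independent and on about half the time, we would expect roughly a hundred pairs this good with no relationship between species, and the best would reach around 0.5–0.6 bits. Many sets will rarely be on, and overlapping sets move together, so the effective search is smaller. Could that rescue us? We would need it to shrink to a few dozen independent comparisons, whereas even 30 distinct patterns per species give 900, enough to produce about one such hit. Related stimuli also make our 26 observations less independent than they look.

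So these scores would not establish the four rat sets as predictors. They are about what selection from noise could deliver, and the 80% agreement is the same selected evidence restated. Some pairs may be real, but we should expect agreement on new stimuli to fall, possibly to 50%. We should shuffle stimulus labels for one species as whole profiles, rerun the entire search, and compare our scores with the shuffled maxima. Testing only corresponding rat and human sets would shrink the search, and any chosen pair then needs checking on fresh stimuli.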